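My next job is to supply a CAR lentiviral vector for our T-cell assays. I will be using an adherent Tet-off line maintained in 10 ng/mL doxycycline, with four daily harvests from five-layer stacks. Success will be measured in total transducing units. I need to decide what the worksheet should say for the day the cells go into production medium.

My instinct is to rinse, yet that makes yield lower and more erratic in stacks of the GPRTG WAS pool grown with serum and 1 ng/mL doxycycline. I can't assume the same for another line and transgene at ten times the drug level. I'll therefore induce six five-layer stacks, three with a rinse and three by draining and refilling only. Every day I'll measure titer and detached cells, and I'll sum titer × volume through harvest four. The rinse goes on the worksheet only if the rinsed stacks finish ahead.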